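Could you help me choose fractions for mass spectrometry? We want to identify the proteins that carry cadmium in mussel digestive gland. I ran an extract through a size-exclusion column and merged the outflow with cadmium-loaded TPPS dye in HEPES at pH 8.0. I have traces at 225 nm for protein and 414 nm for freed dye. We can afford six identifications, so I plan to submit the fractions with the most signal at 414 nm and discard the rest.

Keep everything until you have repeated the run with SDS in the dye reagent. Proteins can capture the freed TPPS and shift its absorbance toward the cadmium complex at 432 nm. A major cadmium carrier could therefore give no 414 nm peak and miss your shortlist. SDS suppresses that capture.

1. Mix 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the 432 nm band forms, add SDS to 0.1%.
2. Keep the column detergent-free and introduce this reagent downstream.
3. Merging dilutes the SDS and may alter the pH. At your flow ratio, check that the complex is stable and that cadmium-free dye stays at 414 nm with your richest fraction. Adjust the SDS if needed.
4. Confirm that lysozyme releases no dye, and that EDTA produces the 414 nm peak with mussel protein present.
5. Choose from the new trace, then collect those fractions in a run without reagent.

This qualitative assay has had little validation and may miss weak, slow or detergent-sensitive binders. Verify the identified proteins by calorimetry without dye or SDS.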